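An electrophysiologist would assume that a real proton current is sizable and reverses direction near the predicted voltage. I read that certain small immune cells from tumors carry currents so tiny that electrical leak drags the apparent reversal toward zero. Standard acceptance rules would probably throw out many sound recordings.

My other reading concerned protein identification. Searches customarily allow two uncut sites per digested fragment, but rapid digests leave many with more. Those are never considered, so the output looks reassuringly well digested. In each case, criteria drawn from well-behaved samples hide a class of real ones.

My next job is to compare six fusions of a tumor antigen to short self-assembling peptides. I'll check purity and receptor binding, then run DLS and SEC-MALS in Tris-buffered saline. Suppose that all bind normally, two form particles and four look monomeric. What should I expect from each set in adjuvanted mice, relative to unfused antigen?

My instinct is to predict two successes and inject only those. But that makes particle size my acceptance rule, and the four monomers my tiny currents or unsearched fragments. I could only undercount the good constructs, and nothing in my results would correct me.

The analogy can't tell me that any of the four will work. What is known, on thin evidence, is that a fusion monomeric by both methods can be substantially more immunogenic than unfused antigen. Weak oligomers might form in tissue, or the peptide might engage antigen-presenting cells.

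So I should expect that the winner could come from either set, and keep both. I'll look for slightly slower receptor dissociation and, if mice can be spared, follow lymph node retention for at least 72 hours, since a 24-hour reading can reverse the ranking. Neither will disqualify anything. Then I'll immunize with apparent monomers, particles and unfused antigen at the same dose and with the same adjuvant.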